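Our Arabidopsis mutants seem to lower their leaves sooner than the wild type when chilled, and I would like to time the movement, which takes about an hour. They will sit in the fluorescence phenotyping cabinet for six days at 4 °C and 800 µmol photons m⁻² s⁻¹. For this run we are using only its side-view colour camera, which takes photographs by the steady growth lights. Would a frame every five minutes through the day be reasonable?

Most people would choose an interval that puts several frames within the movement, and that is right here. Hourly spacing becomes the cautious starting point when chilled plants undergo days of fluorescence measurements, because frequent saturating pulses can inhibit them and long dark interruptions can stress them. Your camera uses the existing light, so the plants experience nothing different when it takes a picture.

Go ahead at five minutes, which gives about twelve frames per movement. Track leaf angle and compare the time each genotype takes to complete half its drop.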